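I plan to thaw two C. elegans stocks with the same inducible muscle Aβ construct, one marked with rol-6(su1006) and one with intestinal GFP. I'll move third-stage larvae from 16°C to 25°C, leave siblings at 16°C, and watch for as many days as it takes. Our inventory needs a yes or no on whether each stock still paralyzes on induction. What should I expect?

Your stocks carry different identifying markers, and whenever a label influences the trait being scored, it can open a gap that gets credited to something else. In this assay Rollers paralyze later than GFP animals with the same construct, for unknown reasons, so they can seem protected.

That only misleads someone who draws a conclusion from the difference in timing, however. You are asking whether each stock paralyzes at all, and you have no cutoff that a slow stock could miss. A delay changes when you write down your answer, but the answer stays the same.

If both stocks are sound, expect both to paralyze, probably with the Rollers last, while their cool siblings keep moving. Run it as planned, and enter a yes for each that does so.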